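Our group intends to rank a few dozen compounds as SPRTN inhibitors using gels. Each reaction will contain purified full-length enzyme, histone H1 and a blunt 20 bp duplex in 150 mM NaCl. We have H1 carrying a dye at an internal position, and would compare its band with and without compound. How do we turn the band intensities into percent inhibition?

Work from the cut to the signal.

1. Inhibition is measured against uninhibited cleavage, so that cleavage must be visible. With this duplex, SPRTN removes a peptide of about 2 kDa from C-terminally labelled H1.

2. Let f be the fraction of H1 still intact. An internal dye stays on the large remainder. If a fraction q of that remainder is counted within the intact band, the normalised signal is f + q(1 − f).

3. With q = 0, the signal equals f. With q = 1, it equals 1 however well a compound works. Whether the remainder really overlaps intact H1 has not been established.

4. A dye on the C-terminal tip departs with the peptide. The remainder is then dark, and full-length fluorescence reports f whatever q is. For a workable substrate, couple Cy5 to a cysteine introduced there, then remove free dye by size exclusion and buffer exchange.

5. Combine 2 µM SPRTN, 1 µM labelled H1 and 2.7 µM purified duplex in 25 mM Tris-HCl pH 7.4, 150 mM NaCl and 0.5 mM TCEP. Sample over two hours at 30°C. Include solvent-only, no-DNA and inactive-enzyme reactions.

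6. Use an SDS gel that holds 2 kDa peptides, starting with Tris-Tricine. Stop before the front runs off and scan every lane from top to bottom before staining. Confirm that peptide builds up in the solvent-only reaction above the two negative controls.

7. Divide full-length fluorescence by its starting value to obtain F. If a fraction P remains at the plateau and the rest is cut with rate constant k, then dF/dt = −k(F − P). Since F(0) = 1, F(t) = P + (1 − P)exp(−kt).

8. The initial rate is therefore v = k(1 − P). Fit each time course, calculate percent inhibition as 100 × (1 − v with compound / v with solvent), and rank the compounds by that value.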